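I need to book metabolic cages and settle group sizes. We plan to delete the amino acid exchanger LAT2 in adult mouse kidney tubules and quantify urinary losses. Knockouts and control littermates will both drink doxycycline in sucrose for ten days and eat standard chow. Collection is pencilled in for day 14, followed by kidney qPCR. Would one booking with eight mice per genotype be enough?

Many would worry about doxycycline affecting the kidney, but dosing both groups covers that.

Your numbers depend more on the assumption that turning something off removes its contribution. When a working residue remains and the system has reserves, the difference between groups shrinks, and replication can't restore it. Biochemists see a version of this when a binding segment, mutated to serve as a dead control, still inhibits the protein it is fused to. Being held next to its target probably makes up for its weak grip.

Your supposedly dead condition may contain plenty of LAT2 made before deletion, because tubule cells turn over slowly. You could get a precise, tiny effect and wrongly call the exchanger unimportant.

I can't give you LAT2's lifetime, but its fellow transporter LAT4 remains for weeks after its mRNA drops. Cortex loses only about a third by two weeks, and about 90% by five with a booster. So boost on days 28–30, book days 32–36 for habituation and collection, and hold a later slot. Budget for four groups, with each genotype on isocaloric 18% or 40% casein from day 28, as chow may show little. First, blot cortex and medulla separately in pilot mice at two, four and five weeks. Choose the date when cortical loss is about 90%, and size your groups from urinary variability at that point.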